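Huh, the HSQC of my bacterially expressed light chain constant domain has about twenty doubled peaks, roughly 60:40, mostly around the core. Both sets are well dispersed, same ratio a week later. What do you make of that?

My best bet is a mixture of protein with and without the internal disulfide. The constant domain folds well either way, and bacterial expression often leaves it partly oxidized. The cysteines are buried between the sheets, so the reduced form can persist in air, giving a fixed ratio and two dispersed sets of peaks that differ around the core.

The quickest test is Ellman's assay with and without 6 M guanidine, after removing any reductant. With only the conserved pair present, expect about 0.8 or 1.2 thiols per molecule, appearing mainly on unfolding. Around 20 to 30 µM protein is plenty. To confirm, alkylate with 20 mM NEM in guanidine at pH 7 and get an intact mass, where the reduced form gains 250 Da. If you kept the C-terminal interchain cysteine, allow for that and check for dimer on a nonreducing gel.

If it is partly reduced, unfold in 6 M guanidine at pH 8 to 8.5, then dialyse out the denaturant at about 0.1 mg/mL against 1 mM oxidized and 1 mM reduced glutathione. After gel filtration, one set of peaks should be gone. Adding peroxide alone or DTT to folded protein may do very little, so a negative result there would mislead you. If refolding loses too much protein, 1 mM CuCl₂ with 0.3% hydrogen peroxide overnight may close the bond without denaturant. Test an aliquot and check its mass for side chain oxidation, then remove the copper with EDTA and gel filtration, since it broadens peaks. For future preps, try periplasmic expression or SHuffle cells.

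If it is fully oxidized, proline isomerization comes next, particularly if the doubling clusters around a proline. Look for a reversible change in ratio between 15 and 35 °C, allowing time to equilibrate. ZZ exchange cross peaks would establish interconversion, although prolines are often too slow to give them. You could then assign both sets or mutate the suspect, sparing the conserved cis proline needed for folding.

Less likely is a slowly exchanging dimer, whose share should drop on fivefold dilution. Whichever it is, save this spectrum, since comparison with a pure form will sort the two sets for you.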